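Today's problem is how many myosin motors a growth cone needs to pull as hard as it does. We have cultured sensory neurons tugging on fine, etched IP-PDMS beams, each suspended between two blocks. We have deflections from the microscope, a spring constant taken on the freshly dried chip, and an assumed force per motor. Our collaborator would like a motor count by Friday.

Now, your count inherits any error in that spring constant. Put these beams under water and they can turn six times softer, so you'd count six times too many motors. Two days in the incubator barely changes things further. Six is only established for one design, so push your own beam sideways with an AFM, in liquid. Multiply that stiffness by deflection, then divide by force per motor.

Could we simulate it? Leave out prestress and you may come out three to eight times too soft. Let no such model overrule or rescale your wet measurement.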